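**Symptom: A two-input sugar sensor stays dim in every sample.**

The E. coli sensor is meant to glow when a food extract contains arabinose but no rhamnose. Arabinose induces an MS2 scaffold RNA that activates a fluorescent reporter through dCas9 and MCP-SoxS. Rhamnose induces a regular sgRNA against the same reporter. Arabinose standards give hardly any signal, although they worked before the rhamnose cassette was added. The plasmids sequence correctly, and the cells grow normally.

**Likely cause.** The rhamnose promoter may leak a little sgRNA. Regular sgRNA seems to load dCas9 in preference to scaffold RNA, so a trace can both displace the activator and block the reporter.

**Main fix.** Re-clone the repressing guide with the activator's MS2 scaffold. Retain its target downstream of the promoter, because a complex there represses even while recruiting SoxS. Then minimise leak, keep both guides at moderate levels and make sure MCP-SoxS covers both.

**Weaker fixes.** Cutting four bases off the spacer can relieve indirect interference, but does not rescue a gene that both guides regulate. Adding dCas9 is expected to give only partial relief and risks toxicity.

**Verification.** Reports differ among laboratories, and this explanation is not proven, so confirm it locally. Assay no sugar, each sugar and the mixture, checking that rhamnose still turns the signal off. Repeat with the repression site removed from the reporter. If rhamnose dims this control, the guides are probably still competing, so weaken repressor expression. If arabinose alone lights only the control, tighten the rhamnose promoter.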